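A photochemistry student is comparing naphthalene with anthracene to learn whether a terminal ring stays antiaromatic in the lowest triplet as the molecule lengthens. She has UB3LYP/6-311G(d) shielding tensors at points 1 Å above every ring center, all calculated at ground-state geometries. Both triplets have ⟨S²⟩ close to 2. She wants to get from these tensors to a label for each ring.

The usual approach reads labels directly from UB3LYP, which overstates triplet antiaromaticity. A perpendicular field induces currents, and paratropic currents deshield the probe, making NICS(1)zz = −σzz positive. Those currents depend on electron correlation, which ⟨S²⟩ does not test. Write NICS(UB3LYP) = NICS(CASSCF) + δ. For small acenes δ is roughly 10–30 ppm, so a reference value near zero emerges looking antiaromatic. Because δ varies and is sparsely characterized, calculate full π-space CASSCF shieldings directly, using gauge-including orbitals. Failing that, add UHF, whose error usually has the opposite sign. Agreement supports a label, while modest values straddling zero suggest nonaromaticity.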